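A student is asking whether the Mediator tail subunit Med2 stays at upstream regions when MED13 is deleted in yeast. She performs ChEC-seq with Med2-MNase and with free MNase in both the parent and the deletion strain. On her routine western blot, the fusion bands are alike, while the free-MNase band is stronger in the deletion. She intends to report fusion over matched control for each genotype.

**What would that quick calculation get wrong?**

It could show Med2 leaving sites where it remains. Extra free enzyme can raise upstream control signal even after depth scaling, and a k-fold rise lowers log2 enrichment by log2(k).

**What should she calculate instead?**

She should take the denominator from the same library. Transcription end sites are open, should lack Mediator, and share the sample's digestion. For every gene, she sums the 500 bp upstream of the start site, respecting strand (U), and the 500 bp centered on the end site (T). After scaling to counts per million and averaging consistent replicates, she computes E = log2(U/T) and takes deletion minus parent. Free MNase gets its own E, which is only displayed alongside.

**When can she believe the answer?**

Control E should be low and stable, with parental Med2 well above it. Gene ends must be unbound and not selectively opened or closed by the deletion. Evidence for the score is thin, so she should interpret gene sets and check key findings by ChIP.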